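## When a changed FRAP coefficient misleads

When you compare free fluorescent protein in nuclei by photobleaching recovery (FRAP), the answer depends on the model. A one-component, instant-bleach formula can give diffusion coefficients (D) differing about 1.5-fold for recoveries that simulation reproduces with the same fast D, plus a slow pool of a few percent in one condition. The recoveries really differ, but a single D cannot tell you whether most molecules changed speed.

A small slow pool is a possible but disputed cause: some labs detect one and others do not, even in the same cell line. If present, it can lower a one-component D while the fast D stays unchanged. Alternatively, chromatin may hinder all the molecules, mimicking two pools.

## Simulate the real bleach

Replace the formula, which ignores diffusion during bleaching, with a simulation of your actual bleach timing and each condition's nuclear outline, allowing an optional slow pool. Together, these changes raise the estimate roughly two- to threefold, towards the fast D from fluorescence correlation spectroscopy. The slow pool's own contribution is unknown.

## Check your nuclei for a mismatch

Results differ between labs, so check every condition. Fit the simulation with one component first, inspecting early and late residuals across independent experiments. Use purified fluorescent protein in viscous solution as a control. If this control misfits, correct your imaging or model.

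If a mismatch repeats only in nuclei, try two components, starting with 96% at 50 µm²/s and 4% at 1 µm²/s. Keep the second only if the mismatch disappears.

If nuclei fit well, keep one component, although an undetected pool remains possible.

## Interpret two components

Compare the fast D and slow fraction separately, as descriptions of the curves. This summary has not been compared with alternatives. Hindered diffusion can also fit two components, so a good fit proves neither that a pool exists nor that most molecules move as before.

## When one D is enough

This model dependence is established for the yellow fluorescent protein EYFP in cultured feline kidney cells, and may occur elsewhere. Some nuclei fit well without a slow pool.

The simple formula suits large, uniform solutions bleached much faster than they recover. To ask only whether recovery differs, compare half-times with matched settings and nuclear sizes. To compare nuclear diffusion coefficients, simulate the real bleach and keep one component unless a second removes a reproducible mismatch.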